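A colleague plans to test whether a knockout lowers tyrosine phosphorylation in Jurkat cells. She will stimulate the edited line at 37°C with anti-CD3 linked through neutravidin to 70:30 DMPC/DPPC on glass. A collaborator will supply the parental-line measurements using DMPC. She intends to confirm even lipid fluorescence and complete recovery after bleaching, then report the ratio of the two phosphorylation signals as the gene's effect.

That ratio could blame the gene for a loss caused by the surface. Jurkat cells already show weaker tyrosine phosphorylation on this mixture than on fully fluid bilayers. Her checks would pass regardless, because neutravidin on it recovers completely even though its diffusion is about 15% slower.

Even fluorescence is no guarantee either. A small amount of imaging on a wafer shows unidentified features appearing after coupling, at sizes light microscopy easily misses. To claim uniformity on glass, she would need her own atomic force scans before and after coating.

The essential change is to put both lines on the same verified surface. She should coat several DMPC/DPPC ratios and pure DMPC, keeping support, anchor fraction and protein loading alike. Replicate bleaching of the labelled protein at 37°C will show where both diffusion coefficient and mobile fraction agree with DMPC within scatter. For neutravidin, she can expect that from 80% DMPC upward.

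I recommend going ahead once both lines are assigned to one composition well inside that range.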